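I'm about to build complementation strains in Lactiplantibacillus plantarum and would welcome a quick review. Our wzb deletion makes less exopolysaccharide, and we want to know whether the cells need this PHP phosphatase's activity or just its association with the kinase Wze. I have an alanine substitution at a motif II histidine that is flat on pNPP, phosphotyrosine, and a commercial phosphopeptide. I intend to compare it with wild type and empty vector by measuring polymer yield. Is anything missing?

Yes, you need an assay on Wze itself. This type of mutant can be negative on all three of your substrates yet resemble wild type in a long reaction with the kinase. How commonly that occurs is unknown, but it would make a rescue uninterpretable.

First, make the motif III catalytic arginine-to-alanine mutant, which is more likely to be fully inactive.

Second, purify autophosphorylated Wze from E. coli. Combine 5 µg with 5 µg of each Wzb in 50 µl containing 1 mM manganese chloride, and leave it for two hours at 37°C. Start at pH 8, as even wild type may do little at pH 7. Include wild-type, buffer-only, and EDTA tubes.

Third, blot and express phosphotyrosine per total Wze relative to the buffer-only tube. Take forward only a mutant that stays close to one.

Finally, build your strains and check Wzb abundance, folding, and cellular Wze phosphorylation. Low yield with that mutant points to a need for catalysis, while restored yield despite hyperphosphorylated Wze supports a noncatalytic role.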